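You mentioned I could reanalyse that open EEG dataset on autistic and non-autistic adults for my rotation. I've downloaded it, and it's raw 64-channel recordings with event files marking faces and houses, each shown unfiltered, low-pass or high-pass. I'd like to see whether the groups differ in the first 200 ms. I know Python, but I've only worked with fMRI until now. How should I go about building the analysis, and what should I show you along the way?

Use MNE-Python, and get one participant working before looping over everyone. As in fMRI, you'll take per-person estimates to a group model.

1. Read the dataset's paper, and check event codes, trigger delays and group matching. Show me trial counts and a one-page analysis plan.
2. Filter at 0.1 to 30 Hz, mark bad channels, and remove eye artefacts with ICA fitted on a 1 Hz high-passed copy. Interpolate, then average reference.
3. Epoch from -200 to 500 ms, subtract the prestimulus baseline, and reject epochs above roughly 150 µV peak to peak. Bring me that first participant's waveforms and removed components.
4. Run everyone, then show me waveforms and scalp maps for all six conditions with the groups pooled. Expect a larger N170 for faces. Keep filter conditions separate, because high-pass faces can produce a negativity at O1, Oz and O2 where you'd expect P1, and a collapsed average can hide it. This varies between setups, so check polarity there and at PO7/PO8.
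5. Agree sites and windows with me before comparing groups. For P1, plan on PO7/PO8 throughout, provided every condition has a positive peak there. Look between 60 and 140 ms, or later if needed, and choose one window covering all the peaks, since high-pass ones may be early or late. For N170, start from 140 to 200 ms at P7/P8, keeping clear of P1.
6. Test mean amplitudes with a group by category by filter ANOVA, and show me individual points and confidence intervals. Use cluster permutation tests over 0 to 200 ms for exploration.

Track retained trials by group throughout, since unequal noise can masquerade as a difference, especially in peak measures.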